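A pharmacologist would naturally assume that an intact cellular response means intact signalling. Yet inhibiting cyclic AMP signalling in vascular muscle can lower protein phosphorylation while sparing the maximal effect on calcium, probably because a small pool of kinase suffices.

Similarly, detergent strips the loosened nuclear lining from worm cells entering meiosis, even in mutants whose lining protein fails to move inward normally. Their remaining phosphorylation may be enough for extraction. Both tests seem satisfied by a fraction of normal activity.

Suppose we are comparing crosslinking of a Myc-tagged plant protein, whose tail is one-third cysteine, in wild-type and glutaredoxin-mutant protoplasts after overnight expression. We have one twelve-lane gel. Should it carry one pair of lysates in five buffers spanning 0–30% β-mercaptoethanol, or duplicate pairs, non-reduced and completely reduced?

Running as an oligomer is another undemanding test, since one disulfide probably suffices, as a little phosphorylation may above. Both genotypes can appear entirely oligomeric without reductant and entirely monomeric after complete reduction, so duplicates could merely repeat a false match. Choose the five buffers, because partial reduction can expose the difference.

1. Lyse with N-ethylmaleimide and no reductant.
2. Try 0, 1, 4, 10 and 30% β-mercaptoethanol. For this protein, even 4% can be partial.
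3. Heat equally concentrated samples at 98°C for ten minutes, and load genotypes side by side.
4. Transfer the whole gel, then replicate at a dose leaving wild type with both monomer and oligomer.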